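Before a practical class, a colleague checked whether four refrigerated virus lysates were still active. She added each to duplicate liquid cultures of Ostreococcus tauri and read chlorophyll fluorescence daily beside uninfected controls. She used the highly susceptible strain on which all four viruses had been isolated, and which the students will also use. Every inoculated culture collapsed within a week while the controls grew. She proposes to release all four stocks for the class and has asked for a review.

Scoring collapse in liquid is the standard test, and its weakness is that it can overlook lysis that would appear in soft agarose. That matters when viruses are screened across different strains, particularly less susceptible ones, and surviving cultures are written down as resistant. Such a survey needs every strain tested in both formats, with the results reported separately.

Here, however, the only strain involved is the highly susceptible isolation host, on which the formats can be expected to agree. The class will use that same strain, and no claim is being made about any other. Her liquid test answers the question, and plates would not change the decision. She can finish in the ordinary way.

1. Confirm from the notebook that inoculated and control cultures came from one exponentially growing starter and shared the same light and temperature.
2. Record the starting cell density and the amount of each lysate added. About 10^6 cells and 10^7 virus particles per ml is a suitable setup for future checks.
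3. Divide each inoculated culture's fluorescence by the control reading for the same day, and plot the ratio against time.
4. Look over the full curves to see that both duplicates fell while the controls stayed healthy, and note any regrowth. A stock that had shown no decline would deserve about fifteen days of observation, but these have already shown their activity.
5. Note how long each collapse took, so that the class can be scheduled around it using the same doses.
6. Label each stock with the test date and the statement that it lyses its isolation host in liquid culture.

I agree with her conclusion. All four stocks can go to the class without further assays.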